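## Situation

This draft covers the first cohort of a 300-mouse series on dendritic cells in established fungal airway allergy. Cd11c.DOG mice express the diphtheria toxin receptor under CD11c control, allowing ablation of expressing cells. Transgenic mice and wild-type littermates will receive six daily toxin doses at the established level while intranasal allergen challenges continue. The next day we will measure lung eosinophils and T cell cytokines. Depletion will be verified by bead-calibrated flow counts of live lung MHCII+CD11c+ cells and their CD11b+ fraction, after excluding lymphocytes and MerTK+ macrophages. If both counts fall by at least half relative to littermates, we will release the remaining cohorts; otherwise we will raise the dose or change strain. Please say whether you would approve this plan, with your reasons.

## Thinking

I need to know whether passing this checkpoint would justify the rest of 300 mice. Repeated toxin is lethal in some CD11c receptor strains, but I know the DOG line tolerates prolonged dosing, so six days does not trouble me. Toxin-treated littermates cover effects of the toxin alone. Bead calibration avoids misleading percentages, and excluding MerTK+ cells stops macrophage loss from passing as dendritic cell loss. But could the counts stay high even though the toxin worked? They reflect arrivals as well as deaths, and allergen challenge continues throughout dosing. An inflamed lung keeps recruiting monocytes, which are largely insensitive until they turn on CD11c. They then become MHCII+CD11c+ inflammatory dendritic cells, often with too little MerTK to be excluded. They are CD11b+ as well, so the second count shares the weakness of the first.

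If these cells made up 40 of every 100 gated in controls, killing 90% of the rest would leave 46. Even a small rise in recruitment would fail the rule, and a doubling would give 86. Those numbers are only illustrative, but they show a real risk of abandoning effective depletion. More toxin would not remove precursors lacking the receptor.

I would not approve the criterion as written. I would keep the strain and dose, add XCR1, Mgl2, CD26 and CD64, and release the series if absolute numbers of XCR1+ cDC1s and Mgl2+ cDC2s halve relative to the treated littermates. CD64+ inflammatory cells should be counted separately, so that any offset is visible, and unchanged totals alone should trigger nothing. Because alveolar macrophages also express CD11c, I would count them too and acknowledge their loss when interpreting the endpoints.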